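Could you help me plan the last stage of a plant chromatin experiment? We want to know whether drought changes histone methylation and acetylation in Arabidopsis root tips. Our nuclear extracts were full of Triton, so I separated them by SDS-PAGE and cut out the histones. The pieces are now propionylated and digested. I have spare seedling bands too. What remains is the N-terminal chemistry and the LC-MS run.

Plan on labeling with 5% phenyl isocyanate (PIC) for 90 minutes. The familiar 1%, one-hour version belongs to solution digests. On peptides recovered from gel it leaves some unreacted, weakening the signals from scarce marks, and more time by itself is not an established remedy.

1. Start with your seedling bands, because the stronger recipe has limited validation and your gain needs measuring.
2. Recover peptides in 50% followed by 100% acetonitrile, with no formic acid.
3. Evaporate to less than 3 µl, top up to 9 µl with water, and add 1 µl of 1 M triethylammonium bicarbonate to reach pH 8.5.
4. Under a fume hood, add 3 µl of newly made 5% (v/v) PIC in acetonitrile. Hold at 37 °C for the full 90 minutes.
5. Stop with 8 µl of 1% trifluoroacetic acid, then dilute and desalt.
6. Search with variable N-terminal PIC (+119.0371 Da). If unlabeled peaks are small, proceed to the roots. Otherwise, examine pH and reagent age first.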